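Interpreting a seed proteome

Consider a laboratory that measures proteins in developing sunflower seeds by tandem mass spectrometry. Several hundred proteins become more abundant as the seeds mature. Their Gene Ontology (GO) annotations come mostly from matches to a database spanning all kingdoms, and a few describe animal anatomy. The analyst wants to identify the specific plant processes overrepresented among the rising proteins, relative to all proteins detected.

The result depends heavily on how the vocabulary is restricted. Striking out non-plant terms together with their descendants and regulators also strikes out established botany. Plants are annotated to regulation of vasculature development, for instance, although the regulated process has been limited to vertebrates. A safer vocabulary grows upward from evidence.

First, gather every term supported by experiment in any green plant. Expect roughly a quarter of GO, whereas one crop's records may supply far less. Add terms confined to plants, even unused ones, and then all ancestors, noting which terms contributed them.

Second, flag conflicts with taxon constraints and judge each from its underlying annotations. Count them, as their general frequency is unknown. A real plant process remains even under a prohibited ancestor, and effects on other organisms remain if they serve the question. Annotations that seem computational despite manual evidence codes are removed, after which the ancestors are calculated again.

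Third, deal with animal ancestors admitted through valid terms, such as circulatory system development. One can traverse only "is a" and "part of" relations, and keep such ancestors in the graph without displaying them. Neither remedy has been tested.

Fourth, convert each predicted label outside the vocabulary to the most specific allowed ancestor along every upward path. Do this for all detected proteins before testing enrichment. One label may become several. These are hypotheses, and the source label should stay on file.

Last, check both directions. Explain every experimental annotation removed and follow each remaining animal term to its source. Search the excluded terms for legitimate functions awaiting annotation, and add those needed. Seed dehydration deserves a look here.

A GO slim is enough for a broad overview, and poorly studied clades will have thin coverage. Worked plant examples suggest finer detail than a slim, but accuracy must be assessed on held-out experimental annotations.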